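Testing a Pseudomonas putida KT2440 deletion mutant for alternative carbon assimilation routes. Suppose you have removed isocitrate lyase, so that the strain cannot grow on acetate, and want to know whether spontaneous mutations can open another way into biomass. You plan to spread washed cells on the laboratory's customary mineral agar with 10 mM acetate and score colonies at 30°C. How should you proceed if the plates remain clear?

The detail to notice is that acetate is offered at just one modest concentration, chosen for cells with the native pathway. A makeshift route might need more.

Substrate level is known to decide a comparable selection in Bacillus subtilis lacking glutamate synthase. There, about 10⁷ cells give no suppressors with standard ammonium, while roughly five times as much reveals a bypass, most effectively with urea added. Carrying this over to P. putida and acetate is an extrapolation, but it is the place to begin.

1. Prepare agar with several times the acetate, for example 30 and 50 mM, at unchanged pH.
2. Confirm that the wild type grows at each level, since acetate can become inhibitory.
3. Spread equal, known numbers of washed mutant cells on these plates and on the 10 mM recipe.
4. Incubate for at least a week, protected from drying, and restreak both fast and slow colonies on their selection medium.

Extra acetate cannot help if no suitable enzymes exist. Report that no bypass was recovered only after the highest tolerated level also fails, and state the concentrations and cell numbers used.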